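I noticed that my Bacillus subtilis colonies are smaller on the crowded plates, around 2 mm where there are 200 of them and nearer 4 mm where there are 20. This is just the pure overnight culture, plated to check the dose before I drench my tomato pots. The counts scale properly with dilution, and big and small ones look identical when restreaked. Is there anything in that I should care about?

No, that's normal. Crowded colonies compete for the nutrients diffusing through the agar, so each ends up smaller. Your counts scale with dilution and the size difference disappears on restreaking, which is just what you'd expect from a healthy, uniform culture.

Calculate the dose from the plates with about 200 colonies, provided they're distinct, since these give better precision than those with 20. If they tend to merge, count earlier or grow them overnight at 30°C on well-dried plates.

Go ahead with the drench. If that culture has been waiting while the plates grew, use a fresh overnight grown the same way, because vegetative B. subtilis can lyse when left standing without aeration.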